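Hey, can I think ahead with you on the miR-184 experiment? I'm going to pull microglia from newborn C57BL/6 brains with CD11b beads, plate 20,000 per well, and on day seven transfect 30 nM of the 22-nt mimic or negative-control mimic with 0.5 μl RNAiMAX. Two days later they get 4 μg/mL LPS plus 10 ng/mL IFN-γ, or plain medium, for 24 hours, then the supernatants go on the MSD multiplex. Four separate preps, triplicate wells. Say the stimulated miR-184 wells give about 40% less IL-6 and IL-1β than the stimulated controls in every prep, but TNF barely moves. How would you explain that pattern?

The steady TNF is informative. If miR-184 were killing cells or broadly blocking LPS recognition, you'd expect all three cytokines to fall.

Microglia do sense foreign RNA, so could transfection itself produce this? Your control gets the same dose of mimic and RNAiMAX for the same time, so any general response to RNA or lipid is on both sides of the comparison. One duplex would have to trigger RNA sensors much more than the other, enough to alter a strong LPS/IFN-γ response two days later while sparing TNF, itself a major output of that sensing. That's unlikely, and your unstimulated wells already show whether either mimic activates the cells.

The pattern makes sense because these cytokines are regulated differently. TNF is a rapid primary response, and much of what you collect at 24 hours was released early. IL-6 builds later and needs additional factors such as IκBζ and C/EBP proteins, while IL-1β requires both precursor production and processing for release. Partly repressing a regulator of those steps could lower both by 40% and leave TNF nearly untouched. Neither cytokine's transcript has to be a direct target, and the supernatants won't tell you which gene is.

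With the same result in four independent preps, I'd conclude that raising miR-184 selectively dampens the IL-6 and IL-1β response, most likely through regulators that those two need more than TNF does.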